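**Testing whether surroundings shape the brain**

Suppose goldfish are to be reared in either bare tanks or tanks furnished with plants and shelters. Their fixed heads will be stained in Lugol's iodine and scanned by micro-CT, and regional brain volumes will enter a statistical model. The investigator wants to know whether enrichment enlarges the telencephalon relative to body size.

Eye lenses absorb iodine avidly and can produce artefacts in such scans. Volumes depend on traced boundaries, so any distortion reaching the telencephalon could pass straight into the model. Whether it reaches that far is uncertain, since support is limited to anecdotes from goldfish and bamboo sharks.

Where eyes are needed or specimens irreplaceable, first image a stained spare with its lenses, then immediately without, at identical settings. Keep eyes whole if the telencephalon is unchanged. For ordinary tank-reared fish, remove both lenses before staining and leave the eye cups in position.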